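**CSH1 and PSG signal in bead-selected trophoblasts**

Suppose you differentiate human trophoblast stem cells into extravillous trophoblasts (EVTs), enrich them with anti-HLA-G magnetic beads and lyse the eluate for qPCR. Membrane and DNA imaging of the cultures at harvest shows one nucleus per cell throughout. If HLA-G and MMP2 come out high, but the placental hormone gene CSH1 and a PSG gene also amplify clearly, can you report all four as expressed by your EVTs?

**Likely explanation.** EVTs can express CSH1 and several PSG genes, so this pattern fits the cells you meant to collect. Neither signal proves that another population is present.

**When to look further.** Hormone transcripts need more care when the starting material is digested first-trimester villi. Villi are covered in syncytiotrophoblast, and multinucleated fragments of that layer can come through anti-HLA-G selection, even after 70 µm straining and Percoll. A bulk lysate then includes their abundant CGB transcripts, which may be wrongly credited to EVTs. Those preparations call for inspection of a Hoechst-stained aliquot before lysis.

Your material is a culture in which imaging at harvest shows only mononucleated cells. It contains no syncytium to break into fragments, so the ordinary qPCR checks are enough.

**What to do.**

1. Check that the no-template wells are clean, which excludes contaminated reagents as the source of the signal.
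2. Check the controls made without reverse transcriptase, to make sure that genomic DNA does not account for the amplification.
3. Review the melt curves and primer specificity. CSH1 and the PSG genes both have close relatives, so name an individual gene only if the primers distinguish it.
4. Normalize to your validated reference genes. Calculate ΔCt as the target Ct minus the reference Ct, and use 2^(−ΔCt) for relative expression if amplification efficiencies are close to 100%.
5. Summarize across independent differentiations, presenting high HLA-G and MMP2 as support for EVT identity.
6. State in your methods that the cultures were mononucleated at harvest, so readers can see what went onto the beads.

**Decision.** Keep the selection and whole-eluate lysis as they are, with no added size separation. If the routine controls pass, report all four transcripts as expressed by your EVT-enriched population.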